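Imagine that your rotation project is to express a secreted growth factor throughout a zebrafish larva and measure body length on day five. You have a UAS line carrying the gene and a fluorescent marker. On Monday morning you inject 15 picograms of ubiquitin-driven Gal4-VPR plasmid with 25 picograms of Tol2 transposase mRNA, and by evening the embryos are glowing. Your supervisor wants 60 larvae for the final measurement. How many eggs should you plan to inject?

With that recipe, no practical number will do. Expect almost all of them to be dead by the weekend, and any that remain probably express little driver.

So your first step, and by far the most important, is to switch to QF-VPR, with your gene under QUAS. It activates reporters about equally well, yet most embryos tolerate it at that dose. Since both drivers carry VPR, the blame falls on Gal4's DNA-binding domain, though the mechanism is unknown. You may have heard that QF is toxic, but that was largely due to its middle domain, which QF-VPR lacks.

If you must keep Gal4, try much lower doses, an inducible or tissue-specific promoter, or mRNA for an early readout. No safe ubiquitous dose is established, and a gentler activation domain may not save you. When comparing groups, change them alike.

Second, pilot 1, 3, 7.5 and 15 picograms, with about 100 embryos per condition across three clutches. Count normal, deformed and dead larvae through day five. Keep the transposase in, because without it the Gal4 plasmid looks harmless. The ranking rests mainly on one laboratory's work, so find your own thresholds.

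Third, inject transposase alone, and a frameshifted driver with transposase. If both are harmless, the expressed protein is responsible for the toxicity.

Fourth, divide the larvae you need by the fraction of injected embryos that finish healthy and fluorescent. If that were 0.4, you would need 150, so inject about 190. If it is near zero, redesign.

Fifth, should you want a stable line, choose a tissue-specific or heat-shock promoter, starting with one-hour shocks at 37°C from day two. Even QF-VPR is toxic at high doses, and ubiquitous lines may come out weak.

Finally, check brightness and growth factor activity in survivors and any offspring. Survival alone cannot tell you that your driver works.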